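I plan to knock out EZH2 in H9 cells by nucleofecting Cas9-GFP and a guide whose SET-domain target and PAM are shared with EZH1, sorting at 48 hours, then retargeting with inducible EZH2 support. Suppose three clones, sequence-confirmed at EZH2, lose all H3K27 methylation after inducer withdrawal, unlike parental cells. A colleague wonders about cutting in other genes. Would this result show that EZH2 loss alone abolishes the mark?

An antibody or mass spectrometry measurement of H3K27 methylation reports the modification, regardless of which enzyme made it. PRC2 can use either EZH2 or EZH1, so complete loss means that neither is supplying detectable activity. If EZH2 loss alone were insufficient, a true single knockout would retain some methylation, most probably monomethylation, while a double knockout would give exactly the result described.

Cutting elsewhere therefore needs sizing up. Ordinary mismatched sites are a minor concern, since three clones would each need damage to one of the few genes governing this mark. EZH1 is different because it carries the same target and PAM, and should be cut at broadly comparable efficiency. Sorting for Cas9-GFP, retargeting and choosing clones with both EZH2 alleles disrupted all enrich for cells with both EZH1 alleles edited. Within the SET domain, even in-frame deletions are likely to destroy activity. All three clones could readily be double knockouts.

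The controls would not reveal this. Sequencing EZH2 says nothing about EZH1, parental cells retain both genes, and induced EZH2 would sustain methylation in either genotype, hiding EZH1 loss until withdrawal.

The result would therefore not show that EZH2 loss alone abolishes the mark, and combined EZH1 and EZH2 loss is the likelier reading. The guide should be replaced with one unique to EZH2. Any existing clones need both EZH1 alleles sequenced, including a check for large deletions, and EZH1 protein assessed. With EZH1 intact, the expected outcome is severe loss of trimethylation and dimethylation, with some monomethylation remaining.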